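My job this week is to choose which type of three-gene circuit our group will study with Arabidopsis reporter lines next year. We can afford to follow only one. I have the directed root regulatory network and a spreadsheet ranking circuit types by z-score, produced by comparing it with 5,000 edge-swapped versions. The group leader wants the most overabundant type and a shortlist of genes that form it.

A year of plant work will rest on this ranking, so I need to know whether it survives a rerun. Successive swapped networks can stay very similar, shrinking the standard deviation beneath each z-score. The winner might owe its place to the seed.

Before picking genes, I will launch four independent chains, keep the per-network tallies, and overlay the distributions to see whether centers, widths and verdicts match. Any mismatch means more swapping, both initially and between samples. If that fails, I must tell the group that enrichment cannot yet settle our choice.

I also need to learn what was scored. If it was a circuit's fraction of all connected triples, it could rank first simply because the randomized networks contain more triples of other kinds. We care about abundance, so I will decide on counts and show fractions alongside.

To qualify, a circuit must pass Bonferroni correction in every chain, using (b + 1)/(N + 1), with b of N networks tying or beating ours. Then I will compare fold enrichments and draw up the shortlist.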